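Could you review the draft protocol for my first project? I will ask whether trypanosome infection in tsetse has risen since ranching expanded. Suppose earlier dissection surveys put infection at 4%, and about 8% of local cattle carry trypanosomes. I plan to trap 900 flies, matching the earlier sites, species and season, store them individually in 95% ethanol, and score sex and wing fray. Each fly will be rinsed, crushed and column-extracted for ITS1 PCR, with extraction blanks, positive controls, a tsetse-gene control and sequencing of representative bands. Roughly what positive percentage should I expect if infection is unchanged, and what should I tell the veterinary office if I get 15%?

Dissection registers visible parasites in the organs examined, whereas ITS1 PCR on a crushed fly registers trypanosome DNA anywhere inside it. That includes established infections, infections too light to see, and parasites swallowed in a blood meal that would never have established.

Matching sites, species and season removes several sources of difference, and sex and wing fray allow the composition of the catch to be assessed. Blanks address laboratory contamination, the tsetse gene exposes failed extractions, and sequencing confirms band identity. None distinguishes infection from a meal, however, because the meal contains real trypanosome DNA and rinsing cannot remove it.

The possible contribution is substantial. If every fly retained DNA from one cattle meal, with 8% of cattle infected, positivity would be about 4% + (96% × 8%), or nearly 12%, without any change in infection. If only a quarter did, it would be about 6%. Those fractions are illustrative: trapped flies tend to be hungry and also use other hosts, but they feed every few days and DNA can outlast visible blood. PCR also finds infections that microscopy misses. If dissection detected half, again a guess, the range would become roughly 10% to 15%. More ranching could even raise positivity simply by increasing cattle meals.

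With 900 flies, a result of 15% has a sampling margin of about 2.3 percentage points before allowing for clustering by trap. It would clearly exceed 4%, but unchanged infection could plausibly give anything from about 6% to the mid-teens.

The draft therefore carries a serious risk of reporting a change of method as a rise in infection. The flies should be dissected fresh, using the earlier surveys' organs and criteria, before their tissues go into ethanol for PCR, and the historical comparison should rest on dissection. Given only the PCR result, the veterinary office should be told that 15% of flies contained trypanosome DNA, which confirms local circulation but does not show that infection has risen.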